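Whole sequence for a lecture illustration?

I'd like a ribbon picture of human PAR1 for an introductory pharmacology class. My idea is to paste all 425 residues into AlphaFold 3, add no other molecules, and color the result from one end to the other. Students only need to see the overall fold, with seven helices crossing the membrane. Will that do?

AlphaFold 3 frequently parks the disordered C-terminal tail of unpartnered human PAR1 in the cavity where G protein binds. That matters to someone measuring the cavity, who should look for the tail and, on finding it inside, compare against predictions made without it.

Your slide shows only the overall fold, and you get the same seven-helix architecture wherever the tail lies. No conclusion of yours rests on the cavity being empty or having a particular width. Paste in the whole sequence, take the top-ranked model, and color your ribbon.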